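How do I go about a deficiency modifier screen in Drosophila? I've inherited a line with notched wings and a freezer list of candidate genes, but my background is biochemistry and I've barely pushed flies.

Cross your line to a set of deficiencies, each deleting a block of genes, and look for offspring whose notching gets better or worse when that block is at half dose. With a candidate list, I'd start with 20 or so molecularly defined DrosDel or Exelixis deficiencies covering those genes, found through FlyBase and ordered from Bloomington. The full Bloomington kit, roughly 500 stocks, is better for unbiased discovery.

First establish what your line carries, which chromosome it's on and whether it's dominant, by crossing it both ways to w1118. A one-generation screen needs a phenotype visible in those offspring, ideally moderate so that it can shift either way. A recessive needs extra crosses. If it's a Notch loss-of-function allele, it's X-linked and usually male lethal, so use carrier mothers and score daughters. Get a fly person to check your scheme and spend an afternoon teaching you sexing and markers.

Put about five virgin females with three to five deficiency males per vial at 25°C. For virgins, clear the bottles and collect within eight hours, then hold them for a few days to check that no larvae appear. Transfer the parents every three days, and expect offspring from day ten. X deficiencies generally have to come through the mother.

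Deficiencies are kept over balancers, chromosomes with visible markers such as Curly wings or Stubble bristles, so score offspring carrying your mutation and lacking the balancer. Avoid Serrate-marked balancers, which notch wings themselves. Grade about 50 flies per cross blind on a 0 to 4 scale, keeping sexes separate. Compare with a parallel cross to the deficiencies' background strain, and keep temperature and crowding constant, since both affect notching.

Repeat any hits, check that the deficiency alone doesn't notch, and confirm with an overlapping deficiency before narrowing down with single-gene mutants or RNAi. Include a Delta and a Hairless allele in your pilot, since these should modify a Notch-related phenotype and show that your scoring works.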